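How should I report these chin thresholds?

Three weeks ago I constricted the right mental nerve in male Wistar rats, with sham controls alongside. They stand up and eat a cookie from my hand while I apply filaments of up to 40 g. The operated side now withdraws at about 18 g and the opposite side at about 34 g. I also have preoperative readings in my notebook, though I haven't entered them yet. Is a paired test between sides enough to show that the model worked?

No, enter those preoperative readings first. A threshold of 18 g is ordinary for a rat that is eating, where averages run from about 16 to 32 g. That is why you were right to go up to 40 g, beyond the paw limit of 15 g.

After constriction, the unoperated side can become about half as sensitive while the operated side stays put. That alone could produce your whole gap.

For each rat and side, subtract the mean log baseline from the log postoperative threshold. Plot the sides separately and compare those changes with your shams. Claim hypersensitivity only if the right side fell relative to both baseline and shams. If only the left rose, report that. Flag nonresponders assigned 40 g, and check that fasting and cookies stayed constant.

The drift is known from just one laboratory, and reward-driven pain suppression is an untested explanation. Constriction may also produce no mechanical hypersensitivity. In your next cohort, consider timing grooming for one minute after an ethyl chloride swab in fed, resting rats, testing more often than weekly.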